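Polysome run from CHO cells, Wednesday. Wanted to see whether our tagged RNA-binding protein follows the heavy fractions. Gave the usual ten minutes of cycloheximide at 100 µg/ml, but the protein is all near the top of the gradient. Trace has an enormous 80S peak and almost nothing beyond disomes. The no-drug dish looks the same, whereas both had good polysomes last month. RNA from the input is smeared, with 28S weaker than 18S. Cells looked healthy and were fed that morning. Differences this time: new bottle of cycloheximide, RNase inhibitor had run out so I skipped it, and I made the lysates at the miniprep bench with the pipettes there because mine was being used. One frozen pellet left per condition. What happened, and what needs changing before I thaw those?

This is almost certainly RNase, most likely RNase A from the miniprep resuspension buffer, carried over on the bench or pipettes. Cutting the mRNA between ribosomes collapses polysomes into 80S, and the smeared input confirms degradation. Bad cycloheximide wouldn't smear RNA or explain the no-drug dish. The protein's position tells you nothing yet, since digestion could have released it.

Keep the pellets frozen until you have inhibitor. Discard Wednesday's lysis buffer and any stocks opened at that bench, make fresh sucrose solutions, and clean the gradient equipment. Work at your own bench with decontaminated pipettes and filter tips.

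A standard lysis buffer is 20 mM Tris pH 7.4, 100 mM KCl, 5 mM MgCl2 and 1% Triton, with freshly added 1 mM DTT, 200 U/ml RNase inhibitor and protease inhibitors, plus 100 µg/ml cycloheximide for the treated sample. Thaw each pellet directly in it on ice, lyse for ten minutes, clear cold and load promptly.

Rehearse on a fresh dish first. If 28S is about twice 18S and polysomes return, use the pellets. If the RNA still smears, incubate intact RNA with each solution to find the contaminated one. If the RNA is intact but polysomes are poor, then try another cycloheximide stock.

Once it works, treat part of the lysate with RNase deliberately, well away from the rest, to test whether heavy sedimentation depends on RNA.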